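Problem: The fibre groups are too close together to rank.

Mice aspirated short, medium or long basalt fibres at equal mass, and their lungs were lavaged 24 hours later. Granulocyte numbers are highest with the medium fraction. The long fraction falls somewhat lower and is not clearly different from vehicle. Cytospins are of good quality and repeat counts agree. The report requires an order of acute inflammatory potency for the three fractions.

The usual first move is to lavage more mice to tighten the error bars. That may only make a wrong order more precise. Long fibres can produce aggregates, congestion and thickened interstitium, and cells in those areas may never reach the syringe. Protein and lactate dehydrogenase come from the same fluid and can miss the injury too. The remedy is to repeat the exposure with intact tissue for comparison.

1. Split every group in advance into lavage and histology animals, dosed and sampled identically. This is the essential change. Include vehicle and both short and long reference fibres. If mice are limited, consider tying off one lung for sections and washing the other with less fluid.
2. Match or state the number of fibres given, as equal masses can differ severalfold. Divide dose mass by mean fibre mass, which is density × π × diameter² × length / 4.
3. Wash whole lungs three times with 0.8 mL of cold saline and note the return. Multiply total cells by the proportion of granulocytes.
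4. Fill the unwashed lungs with 10% formalin. Embed the lobes flat and prepare 4 μm haematoxylin and eosin sections of each, since damage is uneven.
5. Code the slides. Using a scale fixed beforehand, rate the extent of infiltrates, early granulomas and interstitial thickening, including around vessels and bronchioles.
6. Inspect the long reference fibre. A response confined to its sections makes the lavage ranking unreliable. Look for low fluid return wherever the readouts conflict, although a normal return does not rule out retained cells.
7. Rank where the readouts agree. If the long fraction shows severe lesions, its count is probably too low. Report it as tied or unresolved, with both results. Label it weak only if both are low.

Do not adjust the counts numerically. Support for this effect is sparse, and its size and mechanism are unsettled.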